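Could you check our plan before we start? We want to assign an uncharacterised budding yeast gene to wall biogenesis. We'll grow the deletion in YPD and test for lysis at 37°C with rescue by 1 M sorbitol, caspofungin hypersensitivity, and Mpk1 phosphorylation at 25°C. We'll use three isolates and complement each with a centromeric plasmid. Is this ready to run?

Not quite, because all your assays report one downstream consequence. Such tests agree whenever anything produces that consequence, so their agreement cannot choose among causes. Evolutionary biologists meet this when several reconstructions of an ancestral protein misdate the same mutation, because all draw on one sparse set of sequences.

Your shared consequence is wall stress, which depends on the pressure inside as well as on the wall. Yeast that retain glycerol build up turgor and apparently fortify their walls, yet show all three phenotypes. Complementation would work either way, so you could call a reinforced wall weak and misassign the gene.

Add three tests. Suspend washed log-phase cells in water at an A600 near 0.7, add Zymolyase 20T to 150 µg/ml, and follow lysis beside wild type and no-enzyme controls. Measure intracellular glycerol in unstressed cells. Then delete both GPD1 and GPD2 in the mutant to block glycerol synthesis. Make the wall assignment if digestion is fast, glycerol is normal and the phenotypes persist.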